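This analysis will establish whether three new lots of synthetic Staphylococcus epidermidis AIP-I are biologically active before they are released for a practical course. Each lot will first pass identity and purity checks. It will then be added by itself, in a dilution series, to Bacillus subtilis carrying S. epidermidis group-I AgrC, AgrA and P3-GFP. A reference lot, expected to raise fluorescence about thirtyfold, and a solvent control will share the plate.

Increased fluorescence will be read directly as activity. Activation in these receivers is ambiguous when a peptide's role in the native species is unknown, since some native inhibitors also turn them on. Here every sample is the receptor's own cognate agonist, so there is no classification for competition or a native reporter to settle. We will subtract blanks, divide fluorescence by optical density, and compare each dose-response curve with the reference curve. Lots that match the reference within the assay's usual variation will be released.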